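# Pulling down an endogenous substrate with a sirtuin bait

## Untreated cells can hide an interaction

An immobilized sirtuin, an NAD⁺-dependent enzyme that removes acyl groups from lysines, can capture little of an endogenous partner from ordinary cell lysate. Recombinant SIRT7 on beads binds little of the transcription factor Osterix from untreated mouse MC3T3-E1 osteoblastic cells, but captures it when the living cells are first treated with the sirtuin inhibitor nicotinamide. A standard pull-down from untreated cells can therefore lead you to dismiss a real partner.

A pilot with transfected prey can miss this problem. Osterix overexpressed in HEK293T cells binds SIRT7 strongly without treatment, so success there does not validate your endogenous lysate.

## Why nicotinamide goes on before harvest

The likely reason is that cellular sirtuins remove acyl groups that help the bait bind, although nicotinamide might instead make more soluble Osterix available. Nicotinamide raises Osterix propionylation strongly and acetylation slightly, but which acyl group matters for binding is unknown.

Either way, treat the cells while they are alive. An inhibitor added at lysis can preserve remaining modifications but cannot replace those already removed. An ordinary input blot shows only that the prey is present, not whether it is acylated.

## Setting up the pull-down

For SIRT7 and endogenous Osterix in MC3T3-E1 cells, pretreat with nicotinamide. As a starting point to adjust, borrow the conditions that raise Osterix acylation in primary osteoblasts, 10 mM for 24 hours. Workable binding conditions are 500 µg of lysate with 30 µg of immobilized bait overnight at 4°C, without added NAD⁺, followed by five washes.

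For another sirtuin, prey or cell type, compare equal amounts of lysate from pretreated and vehicle-treated cells, subtracting tag-only resin background and judging capture against each lysate's own input. A higher captured fraction after treatment means untreated lysate under-detects binding, though it does not prove that the prey is a substrate. Start on a small scale, since a day of nicotinamide alters cell function, sharply lowering Osterix activity in reporter assays.

## When to pretreat

The benefit isn't established for other substrates, cell types or deacylases, including other sirtuins. Untreated cells are fine for capturing Osterix overexpressed in HEK293T cells, and co-immunoprecipitation detects the endogenous complex in differentiated primary osteoblasts, apparently without pretreatment.

When using an immobilized sirtuin to capture a suspected endogenous substrate, include nicotinamide-pretreated cells from the first experiment, and do not rule out binding on untreated lysate alone.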